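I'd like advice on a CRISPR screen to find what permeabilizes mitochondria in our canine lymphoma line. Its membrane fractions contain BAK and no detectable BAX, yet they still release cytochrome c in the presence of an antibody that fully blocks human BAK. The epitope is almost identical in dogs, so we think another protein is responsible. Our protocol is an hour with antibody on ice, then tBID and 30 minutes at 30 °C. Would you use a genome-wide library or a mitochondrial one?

Your screen assumes that canine BAK was blocked, but it may never have been bound. Even a conserved epitope can bind slowly on ice, perhaps because a neighboring loop must move. Activation then outruns the antibody during warming.

First give dog and human membranes 0.1 mg/mL antibody for half an hour at 30 °C **before tBID**, alongside your cold protocol. Include warmed controls without tBID, with and without antibody. The precedent is a single antibody, so verify binding by native gel shift. Consider screening only if release persists with BAK essentially fully bound.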